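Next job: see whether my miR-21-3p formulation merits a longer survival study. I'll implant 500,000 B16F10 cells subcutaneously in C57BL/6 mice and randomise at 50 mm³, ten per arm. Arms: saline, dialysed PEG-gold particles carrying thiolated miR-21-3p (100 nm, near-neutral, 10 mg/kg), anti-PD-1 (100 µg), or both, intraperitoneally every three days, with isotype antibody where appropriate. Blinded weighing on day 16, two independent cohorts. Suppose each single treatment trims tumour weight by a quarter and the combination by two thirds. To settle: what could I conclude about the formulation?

Let's put the numbers up first. With saline at 1, each single treatment leaves 0.75. Independent effects would leave 0.75 × 0.75, or about 0.56, and we see 0.33. The comparison that matters most is combination against anti-PD-1 alone, where adding the formulation more than halves tumour weight.

Could the PEG-gold be doing the work? Particles can affect macrophages, and we have no carrier-only arm. PEG-gold is usually fairly inert, so it is unlikely to explain an effect this large, though the RNA could also stimulate innate immunity regardless of sequence. But we are asking whether the whole formulation deserves another study, and the carrier is part of it. Even a large carrier contribution would change our explanation while leaving that decision intact.

Then we have the variability of B16F10. A quarter reduction could easily sit within the scatter of ten mice, and the gap between 0.56 and 0.33 is less secure than it looks. The drop from 0.75 to 0.33, seen in two randomised cohorts, is much harder to explain by chance.

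So we could conclude that the formulation substantially improves tumour control by anti-PD-1 at day 16 in this model, probably has modest activity alone, and merits the survival study, provided the mice tolerate it. The pattern suggests synergy, which we would test as an interaction on log tumour weight. To credit miR-21-3p itself, we would add particles carrying scrambled RNA, with and without anti-PD-1, to that next study.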